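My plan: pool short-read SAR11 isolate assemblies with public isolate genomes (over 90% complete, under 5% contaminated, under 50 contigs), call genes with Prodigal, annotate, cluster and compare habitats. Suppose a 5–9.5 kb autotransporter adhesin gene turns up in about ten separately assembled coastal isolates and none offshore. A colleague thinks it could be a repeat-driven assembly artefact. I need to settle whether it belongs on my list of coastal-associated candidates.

I start with what a presence call responds to: an assembled stretch of DNA, an open reading frame found by Prodigal, and enough similarity to join a cluster. If there were no adhesin in these cells, what could repeats produce? They can break contigs, collapse repeat units or cause misjoins. I can't see them readily building a 5–9.5 kb open reading frame with recognisable autotransporter architecture in about ten separate assemblies. They could easily make its length wrong, but that would leave its presence intact.

The offshore absences deserve more thought, because a long repetitive gene could be split across contigs or fall into another cluster, and completeness scores based on core markers would not notice. To create this pattern, though, that would have to happen in every offshore carrier while short reads recovered the gene about ten times in coastal isolates. With small genomes in under 50 contigs, I would expect occasional misses, usually leaving recognisable fragments. A translated search of the offshore assemblies with the non-repetitive barrel domain would find those, and uninterrupted flanking sequence without the gene would support true absence at that locus.

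I also wonder whether the ten carriers are close relatives. If so, they could represent one inheritance event in a coastal lineage. That is plausible and would weaken a claim of habitat adaptation, although the gene would still be associated with coastal isolates in this collection. Placing the carriers on the core genome tree will show which description fits.

I would keep it on the list of coastal-associated candidates, since repeated independent recovery makes an assembly artefact an unlikely explanation. I would note its phylogenetic spread, run the offshore fragment search, and treat the exact lengths and repeat counts as provisional. Ordinary coverage over the unique regions and read pairs linking the gene to its flanks should answer the colleague without new sequencing.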